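When you map kinase sites with bacterially expressed fragments, a fragment can show no labeling even though a shorter piece of it is phosphorylated efficiently. Dropping every negative fragment therefore risks discarding candidate sites.

This happens with Aurora B and GST-tagged worm kinesin fragments that begin inside the motor domain: a fragment of about 200 residues is negative, while a 120-residue piece of it labels well. Activated Aurora A does label the longer fragment, so labeling by another kinase doesn't validate a negative. The effect rests on one fragment pair. Whether it extends to other proteins, other kinase families or intact domains isn't established, so check in any fragment screen.

The cause is unknown. The longer fragment may misfold and hide real sites. Alternatively, shortening may expose sites that the kinase never normally reaches. A positive short piece therefore gives you only a candidate.

Design fragments around clusters of predicted sites, including those in folded domains, and include folded full-length protein if you can obtain it. Run Aurora B with INCENP. Give Aurora A its TPX2-family activator, which turns weak labeling of this kinesin's N-terminus into efficient labeling.

When a fragment with predicted sites is negative, test a shorter piece that retains them. A 120-residue piece works in this kinesin, but that length is no general target, so let your sites guide the boundaries. Assay both pieces together at matched loading, with a known substrate and kinase-dead, tag-only and no-substrate controls. Aurora B labels itself, so count only bands absent from those three controls.

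Don't choose sites for mutagenesis by brightness alone. In this kinesin, site mutants in the strongly labeled N-terminus still restore embryonic viability partly or fully. Mutants of one motor serine, inside the fragment that Aurora B misses, fail to rescue despite localizing normally. Test alanine and glutamate versions of your candidates for rescue of a null mutant. If both are expressed but fail while the wild-type version rescues, the residue matters, but that doesn't show that it is phosphorylated.

Decide on the region from the paired assay. If both pieces label, keep the region and suspect the first assay. If neither labels while the known substrate does, lower the region's priority without excluding it. If only the short piece labels, keep the region, identify the residue by alanine substitution or mass spectrometry, and seek evidence in native protein before calling it a real site.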